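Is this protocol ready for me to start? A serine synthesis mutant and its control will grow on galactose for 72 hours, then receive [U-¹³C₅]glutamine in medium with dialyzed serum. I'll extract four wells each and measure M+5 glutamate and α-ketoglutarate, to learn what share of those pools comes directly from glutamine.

People would ask about unlabeled glutamine from serum, but dialysis removes nearly all of it.

Labeling a resident nutrient does give me pause, since it yields little information when its carbon rarely reaches the reaction under study. In galactose cultures, glutamine labels 3-phosphoglycerate so faintly that serine synthesis is better compared with a 10–30 minute spike of labeled glucose.

That faint labeling will probably occur in my wells too, but my answer doesn't pass through 3-phosphoglycerate. Glutamate is one step from glutamine and α-ketoglutarate is two, and glutamine's contribution is exactly what I've been asked for. I'll go ahead with the glutamine tracer, apply the usual natural-abundance correction, and compare the M+5 fractions.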